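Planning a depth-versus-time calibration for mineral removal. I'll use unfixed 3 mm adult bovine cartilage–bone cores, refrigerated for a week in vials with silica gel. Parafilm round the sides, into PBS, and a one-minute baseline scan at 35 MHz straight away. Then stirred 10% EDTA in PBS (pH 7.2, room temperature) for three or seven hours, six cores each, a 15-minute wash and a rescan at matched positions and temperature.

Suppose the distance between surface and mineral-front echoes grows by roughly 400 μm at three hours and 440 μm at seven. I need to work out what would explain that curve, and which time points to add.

The echo spacing can grow because the mineral front retreats or because the cartilage above it thickens. Cartilage is roughly three quarters water, and during a week beside silica gel much of that water will pass into the desiccant, shrinking the tissue. In PBS it returns mainly through the top face, since the sides are wrapped. Reswelling a millimetre or so takes roughly tens of minutes to hours, so the immediate baseline captures collapsed cartilage. Rehydration then continues in EDTA and is counted as mineral removal.

This effect is large enough to dominate. Cartilage originally about 1.3 mm thick need only have shrunk by 30% to recover 400 μm, whereas the entire calcified layer is typically only about 100–200 μm thick. A diffusion-limited front also fits poorly: 400 μm at three hours would predict about 610 μm at seven. Residual EDTA could alter sound speed, but by only a few percent, equivalent to tens of micrometres.

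The curve most likely shows early rehydration plus much slower demineralisation. The extra 40 μm suggests something like 10 μm per hour, but even that could reflect different swelling between the two sets of cores.

The baseline needs fixing before time points are added. Use fresh cores or ones frozen moist, equilibrate them in PBS until successive scans agree, and then sample at about 1, 2, 3, 5, 7 and 24 hours alongside PBS-only controls. Scanning dried cores in PBS alone at 0, 15, 30, 60, 180 and 420 minutes should reproduce most of the apparent removal.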